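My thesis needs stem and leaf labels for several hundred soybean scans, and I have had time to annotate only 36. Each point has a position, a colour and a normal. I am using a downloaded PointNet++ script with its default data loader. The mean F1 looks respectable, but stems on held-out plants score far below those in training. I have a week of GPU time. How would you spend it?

Spend it first on the strength of coordinate jitter. Open the loader and remove any noise clipping, because defaults often allow only tiny displacements, whatever standard deviation you request. Such realistic perturbations may barely help with so few plants.

Normalise plant height to one and calculate normals from the clean points. Then have each training load run `xyz_aug = xyz + sigma * np.random.randn(*xyz.shape)`. Colours, normals, labels and evaluation scans must stay unchanged.

Compare sigma values of 0, 0.02, 0.04, 0.08 and 0.12 across several seeds. Your soybeans will stop looking like plants, but do not stop there. Noise around 4-11% of height can be worth some 15 points of stem F1, probably because memorising locations no longer pays.

Choose from the plateau in validation stem F1, raising sigma further if you have not reached one. Mean F1 will understate the differences.

The benefit is not established for every crop, so keep a few plants out of all tuning for a final check, and make sure held-out loss does not climb late in training.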